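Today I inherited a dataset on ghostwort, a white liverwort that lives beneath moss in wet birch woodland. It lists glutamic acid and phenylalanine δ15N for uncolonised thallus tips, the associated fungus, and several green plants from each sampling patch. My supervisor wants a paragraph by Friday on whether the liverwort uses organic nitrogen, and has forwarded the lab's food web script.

Ghostwort is a plant feeding on a fungus, so I cannot trust phenylalanine as a baseline. It might sit 10–20‰ above the fungus with glutamic acid barely shifted, and the script's subtraction would then suggest autotrophy.

I'll take each compound alone, calculating ghostwort minus the patch's green average, then ghostwort minus fungus. Support requires both to be convincingly above the green plants' spread, with phenylalanine leading against the fungus. I'm borrowing from limited flowering-plant evidence, so I'll call my answer tentative and propose a tracer check.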